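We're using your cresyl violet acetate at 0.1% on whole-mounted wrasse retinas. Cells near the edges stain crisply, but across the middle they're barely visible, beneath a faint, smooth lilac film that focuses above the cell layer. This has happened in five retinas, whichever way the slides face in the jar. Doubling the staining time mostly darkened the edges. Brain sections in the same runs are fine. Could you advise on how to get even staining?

The film is almost certainly residual vitreous, which keeps dye from reaching the cells. Its position above the cell layer fits, and your brain sections show that the stain is working.

1. Before mounting, submerge the retina in buffer under a dissecting microscope. Light it from the side against black to reveal the gel.
2. Lift the vitreous with fine forceps and a soft brush, without scraping the cell layer, trimming it with spring scissors where it holds at the optic disc or any falciform process. Continue until nothing drags, then recheck the centre and horizontal meridian, where it can cling hardest.
3. If it clings, try hyaluronidase on a spare piece, starting around 0.5 mg/ml for 20 to 30 minutes at 37°C, then rinse and peel again.
4. Mount ganglion cell side up on a gelatinised slide, dry thoroughly, and return to your original staining time.

To confirm, clean only half of one retina and stain it whole. If the cleaned centre remains pale with no film above it, the thicker tissue probably needs better defatting, so take it through alcohols and xylene and rehydrate before staining.

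Your five existing slides may be recoverable. Soak off the coverslips in xylene, rehydrate, gently brush away the softened film and restain. Try the least valuable first, since dried retina tears easily. Treat any area that remains faint as missing data, because counting it can make a continuous streak look patchy and understate peak density and acuity, even with normal edge counts. If it overlaps the likely streak or peak, prepare another retina.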